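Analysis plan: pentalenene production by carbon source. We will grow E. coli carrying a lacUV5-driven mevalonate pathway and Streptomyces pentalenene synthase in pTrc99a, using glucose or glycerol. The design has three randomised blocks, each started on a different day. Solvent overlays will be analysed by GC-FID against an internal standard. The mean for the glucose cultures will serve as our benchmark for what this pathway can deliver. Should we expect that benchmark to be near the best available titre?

A terpene titre reflects the synthase plasmid as well as the pathway that feeds it. With a lacUV5 mevalonate pathway in E. coli, pentalenene synthase gives about three times as much product from the T7 vector pBbE7a, in a suitable host, as from pTrc99a. Expect the planned benchmark to reach roughly a third of that level. Blocking and an internal standard improve precision, but cannot reveal a shortfall that every flask shares.

The trc construct probably makes too little synthase to keep up with farnesyl diphosphate. T7 expression can also raise early pathway enzymes, however, so better precursor supply may contribute.

The plan is amended as follows.

1. Clone the synthase under T7 in pBbE7a, a high-copy ColE1 vector, and use a host with T7 RNA polymerase, such as DH1(DE3).
2. Supply the lacUV5 mevalonate pathway on a medium-copy p15A plasmid.
3. Include the pTrc99a construct in every block, in that same host with that same pathway plasmid.
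4. For the benchmark, grow both strains at 37°C in EZ rich medium with 10 g/L glucose. Add 0.5 mM IPTG at an OD600 of about 0.6, then culture for 72 hours at 30°C under 20% decane.
5. Convert calibrated peak areas to mg per litre of culture. Divide the T7 titre by the trc titre within each block, and report the geometric mean of those ratios.
6. Run both strains in glycerol too, and calculate that ratio separately, since the gain needs checking in a different medium.
7. Attribute any gain to the complete expression system, because the vector and cloning sites change along with the promoter.

If the T7 strain beats its control, we will use its glucose titre as the benchmark and take that strain forward.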